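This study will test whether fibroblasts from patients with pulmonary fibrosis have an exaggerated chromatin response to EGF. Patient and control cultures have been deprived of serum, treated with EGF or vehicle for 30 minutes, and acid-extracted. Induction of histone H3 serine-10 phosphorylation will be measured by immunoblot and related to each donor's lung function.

The primary endpoint will be H3K9me2S10ph induction. EGF's detectable effect in starved fibroblasts lies on K9-dimethylated tails, so conventional H3S10ph antibodies, which often cannot recognize them, could make every donor appear unresponsive. The dual-mark antibody must bind its target peptide but not unmodified or singly modified peptides. Conventional H3S10ph will be measured in parallel. Each signal will be divided by total H3, then by that donor's mean normalized vehicle value. Because published findings are inconsistent, the analyst should verify which form responds in both groups before examining lung function.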